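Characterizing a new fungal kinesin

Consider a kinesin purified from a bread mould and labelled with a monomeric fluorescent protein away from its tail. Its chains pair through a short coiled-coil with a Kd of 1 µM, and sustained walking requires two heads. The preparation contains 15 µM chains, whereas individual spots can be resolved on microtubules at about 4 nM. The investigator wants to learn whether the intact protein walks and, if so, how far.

A sample's recent history can matter as much as its concentration. At equilibrium, total chain concentration C gives free monomer M = (Kd/4)(√(1 + 8C/Kd) − 1) and dimeric fraction f = 1 − M/C. Here f is 83% in storage and under 1% at 4 nM, which seems to forbid the experiment. The change takes time, however:

f(t) ≈ f_final + (f_stock − f_final)exp(−k_off·t).

Kd does not fix k_off, and an estimate made from a generic on-rate may be wrong by orders of magnitude. Possible autoinhibition is equally inconclusive, because only some molecules need be active.

The intact kinesin should therefore be tried before any engineered dimer. Keep it concentrated while immobilizing the microtubules and focusing. Then dilute into ATP-containing buffer, load at once and record, making a new dilution for each chamber.

Support for this approach comes from myosin X alone, whose dimer lifetime was not measured. A kinesin that separates during loading will not benefit. To check, follow run frequency over time in unbleached fields and compare it with a sample left diluted before loading.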